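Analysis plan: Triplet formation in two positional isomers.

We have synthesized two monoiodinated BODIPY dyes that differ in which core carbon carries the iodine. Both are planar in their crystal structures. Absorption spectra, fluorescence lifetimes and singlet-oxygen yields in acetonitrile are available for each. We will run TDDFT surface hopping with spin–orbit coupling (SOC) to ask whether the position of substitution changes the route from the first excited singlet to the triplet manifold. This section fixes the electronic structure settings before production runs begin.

The main criterion for the functional will be its placement of the iodine lone-pair (nπ*) and C–I antibonding (πσ*, nσ*) excitations. Agreement with absorption tests only ππ* states, whose mutual SOC is a few cm⁻¹. Their SOC with nπ* states can be a hundred times larger or more, which makes states about 2 eV above S1 relevant. B3LYP can fit the spectrum while underestimating these charge-transfer states by more than 1 eV, inflating a mixing that scales as (SOC/gap)².

**Reference.** For each isomer, we will compute about ten singlets and ten triplets with ADC(2) at the ground-state geometry, extending the list until the nπ* and lowest σ* states appear.

**Candidates.** B3LYP, PBE0, BHLYP and M06-2X will share the reference's triple-zeta basis and iodine pseudopotential. Both benchmark and trajectories will use the Tamm–Dancoff approximation.

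**Assignment.** States will be matched by their orbitals and tabulated with energy, ordering, SOC and the overlap Λ = Σ c_ia² ∫|φ_i||φ_a| dr, using normalized amplitudes c_ia for each occupied–virtual pair. Values under 0.3 will flag charge transfer. We expect about 0.15–0.2 for nπ* states and 0.45–0.75 for ππ* states.

**Selection.** Any candidate that badly underestimates nπ* or σ* energies will be excluded, however good its spectrum. Survivors will be ranked on ordering and energies in both spin manifolds. An S1 overestimate of 0.4 eV or more will not itself disqualify a functional. Absorption will be simulated separately with B3LYP.

**State count.** Each isomer's dynamics will extend through the strongly coupled high states in its table.

**Geometry checks.** We will follow energies and SOC toward the excited-state minimum, against ADC(2) where affordable, and along out-of-plane bends, which raise the SOC of ππ* states.

**Limitations.** This criterion rests on few molecules, and its effect on crossing times is unmeasured. We will repeat some trajectories with the runner-up functional to see whether any difference between the isomers persists.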